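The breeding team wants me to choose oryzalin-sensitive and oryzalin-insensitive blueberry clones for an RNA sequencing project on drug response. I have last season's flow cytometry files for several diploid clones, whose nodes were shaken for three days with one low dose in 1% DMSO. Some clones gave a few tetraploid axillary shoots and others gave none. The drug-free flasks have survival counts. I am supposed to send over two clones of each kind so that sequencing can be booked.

Calling a clone sensitive assumes that oryzalin made its tetraploids, and these files can't establish that. Diploid nodes shaken with solvent can send up tetraploid and mixoploid axillary shoots without any drug. If some clones do this more readily, we could spend the sequencing budget on differences in their response to handling. Nobody measured ploidy in the drug-free flasks, so their records don't help.

There is little evidence on how widespread this background is. I can't assume it is shared among clones, and subtracting a fixed percentage would leave the ranking unchanged anyway. Each clone needs its own baseline.

I'll begin by testing untreated stock shoots, since an already mixoploid clone could look responsive. Next I'll set up each clone at several oryzalin concentrations alongside 1% DMSO alone, with identical shaking, exposure time and subcultures.

The DMSO groups get as many nodes as any dose. With no polyploids among n shoots, the 95% ceiling is about 3/n, so 60 shoots only gets me down to 5%. I'll allow for deaths, and I'd rather test fewer clones than shrink the controls.

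Every surviving node, controls included, will supply one shoot for the same cytometry run. I'll log tetraploids, mixoploids and octoploids in separate columns.

Within each clone, I'll compute treated minus control tetraploid yield, per node started and per survivor, with confidence intervals and Fisher's exact test. I'll compare mortality too, since erratic losses on the shaker could make a clone look unresponsive.

A clone qualifies as sensitive if it clearly exceeds its own control, ideally with yield rising by dose or leveling off well above background. I'll call one insensitive only if its intervals exclude a worthwhile effect. The rest stay unclassified.

Today I'll ask the team to postpone the booking. They can still breed from any stable tetraploids recovered last season, but oryzalin's part in producing them is unknown.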